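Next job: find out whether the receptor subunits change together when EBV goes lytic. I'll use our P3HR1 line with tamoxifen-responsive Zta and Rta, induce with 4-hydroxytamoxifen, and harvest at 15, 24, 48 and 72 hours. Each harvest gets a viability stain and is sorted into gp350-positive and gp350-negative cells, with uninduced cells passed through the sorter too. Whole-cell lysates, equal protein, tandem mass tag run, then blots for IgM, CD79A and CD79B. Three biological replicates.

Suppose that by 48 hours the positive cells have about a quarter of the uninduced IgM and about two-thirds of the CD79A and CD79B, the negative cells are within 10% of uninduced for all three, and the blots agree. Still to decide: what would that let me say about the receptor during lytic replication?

I could say that the B cell receptor is depleted in lytic cells and that its subunits fall unequally. By 48 hours IgM is down about 75%, while CD79A and CD79B are each down about a third, so IgM relative to CD79 is roughly 40% of its starting value. These are whole-cell lysates, so this is a drop in total abundance that internalisation alone wouldn't give, and the blots back up the mass tag ratios.

Could 4-hydroxytamoxifen or the engineered system be lowering IgM by itself? Then it should also fall in the gp350-negative cells, which are the same line, shared the drug for the same time and went through the same sorter. They are within 10% of uninduced, against a fourfold drop in the positives, so the loss goes with lytic replication.

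Wording for the write-up: "During EBV lytic replication in P3HR1 cells, IgM is preferentially depleted, while CD79A and CD79B decline more modestly and to a similar extent."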